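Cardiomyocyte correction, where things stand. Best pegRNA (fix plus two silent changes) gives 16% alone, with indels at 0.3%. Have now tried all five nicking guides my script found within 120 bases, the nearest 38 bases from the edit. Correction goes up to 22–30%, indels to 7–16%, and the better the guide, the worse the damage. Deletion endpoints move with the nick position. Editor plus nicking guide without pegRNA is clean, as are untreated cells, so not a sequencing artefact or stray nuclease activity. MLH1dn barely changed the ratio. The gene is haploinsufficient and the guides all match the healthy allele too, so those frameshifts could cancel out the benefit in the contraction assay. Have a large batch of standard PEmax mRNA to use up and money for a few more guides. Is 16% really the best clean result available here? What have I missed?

Probably not. What you seem to have missed is PE3b, a nicking guide that matches only the corrected sequence. Your nearest guide is 38 bases away, so all five can nick while the pegRNA nick is still open, and the moving deletion endpoints fit the resulting double-strand breaks. A PE3b guide largely waits until the edit has been written, so it often improves correction with indels close to the pegRNA-only level. It also works with your PEmax mRNA.

Your script probably searched only the unedited sequence, and only for NGG PAMs. Allow NAG too, which roughly doubles the candidates. PEmax recognises it weakly, but that can be enough for the second nick. Rerun the script with all three changes included and no minimum distance, looking on the strand opposite the pegRNA nick for protospacers that overlap them or PAMs they create. Favour differences in the PAM or the ten bases nearest it, and prefer NGG when selectivity is similar. Turning NAG into NGG gives only partial selectivity. Crucially, the discrimination must come from the silent changes, because a guide that relies on the fix alone will also match the healthy allele.

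If there is no suitable PAM of either kind, redesign the silent changes to create one, or move them into the seed of a nearby candidate. Keep the pegRNA spacer and primer binding site, and silently destroy its own PAM if you can and haven't already, since that limits renicking. Retest any new pegRNA alone, as its efficiency may shift.

I would order two or three PE3b guides and test each at your usual dose and a third of it, alongside the pegRNA alone. A given NAG guide may be inactive, which also looks clean, so require better correction than that control. Score correction and frameshifts by allele if a linked heterozygous variant allows, since healthy alleles that acquire the silent changes can look like corrected ones. Choose on the net gain in functional alleles.

If PE3b proves impossible, give a second dose of mRNA and pegRNA alone once the cells recover, about five to seven days later. Two independent rounds would reach about 29%, though I would expect somewhat less, with indels probably still below 1%. I would take that into the contraction assay ahead of any of the five current guides.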